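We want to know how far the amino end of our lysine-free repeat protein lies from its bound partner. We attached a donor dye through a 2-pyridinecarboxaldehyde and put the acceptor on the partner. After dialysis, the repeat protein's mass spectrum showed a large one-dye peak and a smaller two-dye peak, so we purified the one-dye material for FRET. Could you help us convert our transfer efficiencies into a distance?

The second dye survived dialysis on a protein without lysines, so something besides the terminus reacts. Your one-dye material could therefore contain misplaced donors, which would distort the distance. Such adducts are poorly characterized, so digest that material and search the tandem mass spectra without restricting the modified residue. If placement is mixed, compare other pyridinecarboxaldehydes, a triazolecarbaldehyde and an oxazoline on this protein, and keep one whose label is terminal and lasts through the measurement. Then remeasure the efficiency E and calculate r = R₀(1/E − 1)^(1/6), where R₀ is the Förster radius.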